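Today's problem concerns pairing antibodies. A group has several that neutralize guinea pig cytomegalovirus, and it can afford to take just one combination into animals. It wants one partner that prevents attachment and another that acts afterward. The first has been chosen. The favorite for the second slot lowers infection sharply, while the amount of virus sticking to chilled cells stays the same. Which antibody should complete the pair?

The customary move is to treat binding on ice as attachment and assign everything else to later steps. Its flaw is that chilled cells may display mainly the first loose contact with heparan sulfate. An antibody can leave that contact alone and still cost the virus something like half its foothold at 37°C. You could end up pairing two attachment blockers.

So, before choosing, give every candidate a warm test. Incubate virus for two hours at 37°C with buffer, a neutralizing dose of antibody, or a matched inactive antibody. Divide each mixture three ways.

One portion measures infectivity. Another sits on cells on ice for 60 to 90 minutes before you wash and fix. Include heparin, remembering that it only proves you can detect tethering.

The third portion matters most. Put it straight onto cells at 37°C for 20 minutes, exchange it for medium carrying the same treatment, and fix after another 100 minutes. Skip protease stripping, because you want every particle, inside and out. With capsid and envelope labeled separately, call a capsid penetrated when it has no envelope signal.

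Now form two ratios, treated over control. A compares particles per cell, and P compares penetrated fractions. Their product approximates capsid delivery, and if infection falls much further, something remains unexplained.

Who gets the slot? A drop on ice points to initial attachment. A drop in A alone suggests stable attachment. You want normal binding at both temperatures and low P, in the cell types you hope to protect. Expect some mixed cases.

Follow up by adding your choice after cold binding, warming, and pulsing briefly with polyethylene glycol. Rescue without a boost in controls implicates fusion or preceding uptake, though attachment could also be affected.

The warning about temperature rests on one inhibitor, in assays that differed in other ways too. Let your own comparison decide, and sample early to check that missing particles were not simply degraded.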